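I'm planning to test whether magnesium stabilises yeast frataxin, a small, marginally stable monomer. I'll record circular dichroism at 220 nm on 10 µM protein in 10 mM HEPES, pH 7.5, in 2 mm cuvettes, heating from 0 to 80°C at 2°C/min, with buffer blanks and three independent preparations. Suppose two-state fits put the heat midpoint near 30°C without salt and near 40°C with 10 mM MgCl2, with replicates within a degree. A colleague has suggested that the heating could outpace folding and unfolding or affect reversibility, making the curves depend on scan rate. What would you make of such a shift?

Consider what a frataxin molecule experiences during the ramp. It warms by one degree every 30 seconds and spends about ten minutes crossing the transition. A small, marginally stable monomer should exchange between folded and unfolded states in seconds or less near its midpoint. Even a ten-second relaxation would displace the curve by only about 0.3°C, whereas a ten-degree artefact needs a lag of roughly five minutes. The cuvette's thermal lag is also small and shared by both conditions.

Once unfolded, the molecule could aggregate, especially with magnesium screening its negative charge. However, it is dilute and reaches the midpoint well before the hottest part of the run. Aggregation would also tend to pull the magnesium midpoint down, so it is a poor explanation for a rise. Cooling and rescanning would readily check recovery.

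The molecule's starting state deserves a little care. Without salt, yeast frataxin partly unfolds in the cold, so it is not fully native while waiting at 0°C and gains structure as it first warms. Treating that region as a folded baseline could move the fitted midpoint by a few degrees, but is unlikely to create the whole shift. Use a fit that includes the heat capacity change and cold unfolding.

I would read the shift as real stabilisation by MgCl2, of about 10°C, with scan rate contributing little. Both binding and charge screening could contribute on this acidic protein. If you also want to claim specificity for magnesium, compare with 30 mM NaCl, which matches the ionic strength.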